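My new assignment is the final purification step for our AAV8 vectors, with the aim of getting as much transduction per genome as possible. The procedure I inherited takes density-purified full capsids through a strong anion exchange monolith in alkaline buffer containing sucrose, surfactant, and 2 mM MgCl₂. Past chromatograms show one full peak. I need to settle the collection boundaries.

The 2 mM magnesium catches my eye, because it was probably chosen for stability, yet magnesium also governs selectivity. Full capsids with externalized VP1 N-termini survive density purification and mostly merge with the main peak when magnesium is absent. They separate at 10 mM, but I cannot assume they do at 2 mM. I will put 10 mM MgCl₂ in both buffers before setting boundaries, then exclude the late peak. Its lower potency rests on slim evidence, so I will compare fractions at matched genome doses and expect only a modest gain.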